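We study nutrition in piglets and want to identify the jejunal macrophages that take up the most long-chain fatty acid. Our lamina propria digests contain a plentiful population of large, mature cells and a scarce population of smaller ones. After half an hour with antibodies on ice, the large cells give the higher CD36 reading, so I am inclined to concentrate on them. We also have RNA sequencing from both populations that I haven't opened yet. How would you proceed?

Keep both populations until you have measured uptake. Your criteria would select the wrong cells in a naive mouse's peritoneum, where large F4/80-high residents win on cold CD36 staining but lose to small MHCII+CD206+ cells on BODIPY C16 uptake. Surface CD36 climbs on MHCII-high cells within 20 minutes at 37 °C, which may help explain this. Pig gut needs its own test.

First, look up CD36 and PPARG in your sequencing, and stain permeabilized cells for CPT1A with an antibody validated in pigs. Along with mitochondrial potential, these identify the high-uptake peritoneal cells. They are only guides, since maturing intestinal macrophages can gain enzymes while losing potential.

The deciding experiment is 20 minutes at 37 °C in RPMI supplemented with 0.5 mM BSA, 5 µM BODIPY C16 and 5 nM TMRM. After two cold washes, stain for viability and identity, run immediately, and compare the populations within each piglet.

Alongside it, compare CD36 on warmed and iced aliquots after subtracting background. Gate each population separately, or the plentiful cells could conceal a rise in the scarce ones.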